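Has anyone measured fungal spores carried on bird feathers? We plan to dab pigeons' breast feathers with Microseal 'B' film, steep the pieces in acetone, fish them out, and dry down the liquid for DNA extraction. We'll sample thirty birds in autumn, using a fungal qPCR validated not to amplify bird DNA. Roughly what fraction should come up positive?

People will warn you about host DNA, but your assay's specificity already covers that.

Look instead at which half of the preparation you keep. You throw away the object known to hold the sample and analyse a liquid presumed to hold it. Wherever that presumption is untested, the rate of positives may say more about the preparation than about the subjects.

Your fraction could be zero even if every pigeon carries spores. Acetone and ethanol soaks of adhesive PCR film can produce residues from which nothing amplifies. Perhaps the spores never leave, perhaps the residue is lost, or perhaps dissolved adhesive interferes. Whichever it is, you would wrongly decide that feathers carry very little.

Put the dabbed film straight into the bead tube. Microseal 'B' keeps its adhesive during beating, which is essential, and recovery is then about level with that of spores added by pipette. Use a loose loop of film, 3 × 1 cm, in a PowerSoil Pro tube with 800 µL of lysis buffer. Beat at 4.5 m/s for six 45-second cycles, in two sets of three, cooling on ice after each set. Feather dabs are a new sample type, so spike some with a tenfold spore series and compare them with unspiked dabs and film-free aliquots before you call any bird negative.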